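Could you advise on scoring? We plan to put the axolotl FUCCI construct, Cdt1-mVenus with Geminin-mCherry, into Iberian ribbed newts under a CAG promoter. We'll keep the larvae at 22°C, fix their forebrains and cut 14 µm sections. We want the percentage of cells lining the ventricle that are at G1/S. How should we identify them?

You'll be tempted to let one colour combination define a stage, in an animal where nobody has shown that it belongs to that stage alone. Labels taken into new territory often pick up additional populations, which swell the count. A genetic driver that marks touch-sensing Merkel cells in mouse skin, for instance, can label mostly other cells in the mouth, whose responses are then credited to Merkel cells.

Your label would be a nucleus with both colours. In axolotl cells, that can occur at G1/S and again from G2 through mitosis. If newts do likewise, cells about to divide will inflate your G1/S percentage. This is only a suspicion, and even axolotl results differ between labs.

First film newt cells through a complete cycle. If the colours overlap twice, colour cannot place those nuclei, so give EdU continuously until fixation, for longer than G2 plus M but too briefly for labelled daughters to reach G1/S. Work out that timing in the newt. Set aside mitoses by their condensed chromatin, then score EdU-negative double positives as G1/S and EdU-positive ones as G2/M. Lengthen the pulse if mitoses are unlabelled, and shorten it if many mVenus-only nuclei are labelled.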